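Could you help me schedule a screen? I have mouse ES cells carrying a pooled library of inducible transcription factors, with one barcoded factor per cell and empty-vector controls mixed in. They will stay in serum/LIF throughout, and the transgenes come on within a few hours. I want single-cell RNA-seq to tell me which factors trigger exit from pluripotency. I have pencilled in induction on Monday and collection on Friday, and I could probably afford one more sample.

Move your main collection to Tuesday, about 24 hours after induction. Potent factors will already have reshaped expression by then. By Friday, their cells will have spent days dividing slowly and dying among thriving undifferentiated neighbors, so you would preferentially miss your best hits.

Spend the extra sample on Thursday, near 72 hours, to pick up slower factors.

The evidence for this schedule comes from a single cell background, so check it beforehand. Induce a few known strong and weak factors separately, and measure markers, cell numbers, and death at 12, 24, 48, and 72 hours. Use the earliest clear response.

For each harvest, drop the library factors' own genes and compute about 50 principal components. Standardize each cell's distance from the control centroid using the mean and SD of the control distances. Test each factor against controls by Mann–Whitney at adjusted P < 0.01, then check whether pluripotency genes actually fall.

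List cell counts alongside scores. If a Tuesday hit is gone on Thursday, keep it and retest it alone.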